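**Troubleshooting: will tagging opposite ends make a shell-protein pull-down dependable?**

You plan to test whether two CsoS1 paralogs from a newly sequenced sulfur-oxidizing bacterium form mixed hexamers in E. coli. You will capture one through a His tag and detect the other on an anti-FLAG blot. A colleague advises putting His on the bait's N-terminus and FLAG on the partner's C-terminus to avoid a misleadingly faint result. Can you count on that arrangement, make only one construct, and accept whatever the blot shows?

No. That arrangement is a proven choice for Synechocystis CcmK4 as bait and CcmK3 as partner. It gives an intense band there, whereas tagging both N-termini or both C-termini gives less signal. The benefit is not general. Synechocystis CcmK1 and CcmK2 reach control levels with two C-terminal tags, and the Synechococcus elongatus PCC 7942 CcmK3/CcmK4 pair co-purifies, comparatively faintly, regardless of tag position.

Use the suggested construct as a first attempt and evaluate it as follows.

1. Express each paralog alone and choose a soluble one as bait.

2. Co-express His-tagged and FLAG-tagged copies of that bait. This shows how strong a band self-association gives in your hands.

3. Co-express the test pair. A workable setup uses a separate T7 promoter and terminator for each gene, growth at 37°C, and 0.2 mM IPTG for three to four hours.

4. Grow cultures expressing bait and partner individually, and mix the cells before breaking them. A band from this sample would mean that co-elution can occur without co-expression.

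5. Purify all samples in parallel. Load lysate, soluble fraction and eluate on a gel for staining and on another for the FLAG blot.

6. Look for full-length bait in the eluate. Do this even if it purified well alone, because a co-expressed partner can reduce or abolish its recovery. Without bait, a blank blot is no evidence about mixing.

7. If there is little bait, or it is in pieces, the first thing to try is moving His to its other end.

8. If the bait is sound but the partner band is weak beside the self-association control, try FLAG at the other end, even if that puts both tags on the same terminus.

Adopt whichever layout gives intact bait and a clear partner band with none in the mixed-cell sample. If good bait and a working control still accompany a faint partner after you have moved FLAG, report weak co-purification for the designs tested.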